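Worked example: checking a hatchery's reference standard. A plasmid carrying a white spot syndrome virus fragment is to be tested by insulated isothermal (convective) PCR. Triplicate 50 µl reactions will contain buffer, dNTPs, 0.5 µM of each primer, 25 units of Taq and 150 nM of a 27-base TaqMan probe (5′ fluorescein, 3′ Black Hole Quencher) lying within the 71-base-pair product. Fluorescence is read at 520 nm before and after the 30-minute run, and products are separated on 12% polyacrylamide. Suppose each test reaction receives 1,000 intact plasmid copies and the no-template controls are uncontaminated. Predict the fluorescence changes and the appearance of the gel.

All three plasmid reactions should show a clear rise in fluorescence and a band at 71 base pairs. The controls should have after/before ratios near 1 and no such band, although faint primer material may run lower.

Convection repeatedly carries the mixture through melting, annealing and extension temperatures, so 1,000 copies are ample for a 30-minute run. Could the probe, sitting in the polymerase's path, block amplification? That would require an enzyme unable to clear it, but Taq's 5′ nuclease cuts it away during extension, and 150 nM is an ordinary concentration. The same cleavage separates fluorescein from its quencher, so product and signal accumulate together. Without template, the probe stays quenched.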